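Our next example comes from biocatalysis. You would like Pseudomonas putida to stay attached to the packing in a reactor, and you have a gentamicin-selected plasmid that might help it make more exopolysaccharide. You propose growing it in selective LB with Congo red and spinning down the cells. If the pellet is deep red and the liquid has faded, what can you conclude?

You cannot yet conclude anything about polysaccharide. Gentamicin brings Congo red out of solution in LB, and the centrifuge sends that solid to the bottom alongside your cells. Your spectrophotometer registers missing dye either way. We know this from working with Pseudomonas aeruginosa at the bench, without a formal comparison behind it, and you should expect the same of this broth with P. putida in it. So maintain your stocks on gentamicin, but when you set up the dye assay, leave the antibiotic out of every tube, controls included.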